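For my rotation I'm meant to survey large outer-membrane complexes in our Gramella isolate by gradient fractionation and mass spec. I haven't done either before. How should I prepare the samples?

Prepare washed membranes, solubilise them gently, and separate the complexes on a sucrose gradient. Proteins that peak together across the fractions are your candidate complexes. Run one pilot as far as a gel before committing to three biological replicates.

1. Harvest about a litre of late-log culture in marine broth. Wash in artificial seawater to avoid premature lysis, and keep everything cold.
2. Resuspend in 20 mL of 20 mM HEPES pH 7.5 and 150 mM NaCl, with DNase, 1 mM magnesium and protease inhibitors. French press or sonicate, then clear at 8,000 g for 10 minutes.
3. Pellet membranes at 150,000 g for an hour and wash once. Total membranes are fine for a first survey, since you can assign locations from sequence predictions.
4. Solubilise at 5 mg/mL protein in 1% DDM for an hour. In the pilot, then treat half with 0.5 mg/mL lysozyme and 5 mM EDTA for 15 minutes at 37 °C. Clear at 100,000 g for 15 minutes. Check the pellet on a gel. If much remains, try more detergent or LDAO, which is harsher on complexes.
5. Layer 0.3 mL onto a 12 mL, 10 to 40% sucrose gradient containing 0.03% DDM. Start with 16 hours at about 150,000 g in a swinging-bucket rotor, with thyroglobulin and ferritin in a parallel tube.
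6. Collect about 20 equal fractions, keep the pellet, and run each on SDS-PAGE.
7. Submit equal volumes for SP3 or S-Trap digestion and label-free quantification. Ask the facility first about detergent limits and cost, and give them your isolate's predicted proteome.

The lysozyme is there because peptidoglycan fragments can apparently tether OmpA-like proteins into particles that mimic large complexes and swamp real ones. Add it after detergent, when the wall is exposed. Your isolate may not need it, so keep it only if abundant bands leave the heavy fractions while other peaks survive. Digest longer and cooler if complexes suffer.

Look for SusC/SusD pairs and BAM as positive controls. If everything migrates together, suspect incomplete solubilisation. Growth substrate strongly affects which Sus systems appear, so keep it consistent.

If inner-membrane proteins swamp the data, separate the two membranes on a density gradient before adding DDM. Sarkosyl enrichment is quicker but can disrupt complexes. Blue native PAGE resolves smaller complexes better and is a good way to confirm your favourites.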